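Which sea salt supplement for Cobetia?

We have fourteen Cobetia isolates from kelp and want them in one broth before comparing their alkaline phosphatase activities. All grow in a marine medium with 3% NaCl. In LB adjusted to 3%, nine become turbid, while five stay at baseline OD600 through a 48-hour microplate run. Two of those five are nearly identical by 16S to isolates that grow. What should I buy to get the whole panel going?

Holding NaCl constant and then shopping for the missing seawater ingredient is the standard response, but it assumes that 3% is equally adequate in both broths. In the related genus Halomonas, strains often need more NaCl in LB, and most low-salt failures recover at 8% without supplements. Losing the other marine salts lowers total salinity, which may contribute, although the cause is unsettled. The evidence is mostly turbidity from that one genus, so test it on your Cobetia as follows.

First, and most importantly, make LB containing 80 g total NaCl, 10 g tryptone and 5 g yeast extract per litre. If your powder already supplies 10 g NaCl, add 70 g. Make a second version with 20 g total NaCl for isolates that favour less.

Next, preculture all fourteen in both versions, with the marine medium as a viability control. Don't let one isolate stand in for its 16S neighbour. Pick whichever of 28 °C and 37 °C is nearer the recommended or isolation temperature, probably 28 °C for kelp. Allow 14 days from the freezer, since 48 hours can miss late growers.

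Then dilute each preculture into replicate wells of the same broth at OD600 0.05, with blanks for each broth and salt level. Read until the curves level off, allowing two to six days. The growth rate is the slope of ln(OD600) versus time across two or more hours of exponential growth. Weigh both that and peak OD600 when choosing your broth.

Finally, passage each recovered isolate again in the successful recipe, and write down the medium together with its NaCl concentration. Anything that fails at 2%, 3% and 8% stays in marine medium. Magnesium or an intermediate salt level might still help, but only recovery after adding a component justifies saying it is required. Even successful isolates may grow less well than they did before.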